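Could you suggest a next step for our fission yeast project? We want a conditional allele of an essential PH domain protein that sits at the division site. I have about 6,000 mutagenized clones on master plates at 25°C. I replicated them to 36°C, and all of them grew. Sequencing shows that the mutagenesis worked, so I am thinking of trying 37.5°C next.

Before going hotter, replicate those masters to 25°C, 32°C, 34°C and 36°C, checking each shelf with a thermometer. Keep any clone that grows at 25°C and fails on a warmer plate, even if it recovers above that. Heat can trigger compensation: some budding yeast boi1 mutants fail at 35°C yet grow at 37°C, possibly because rising PI(4,5)P2 helps their weakened PH domain. Whether your protein behaves similarly is unknown, but checking is cheap. Retest candidates by serial dilution beside the parent at every temperature, and work where each fails cleanly.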